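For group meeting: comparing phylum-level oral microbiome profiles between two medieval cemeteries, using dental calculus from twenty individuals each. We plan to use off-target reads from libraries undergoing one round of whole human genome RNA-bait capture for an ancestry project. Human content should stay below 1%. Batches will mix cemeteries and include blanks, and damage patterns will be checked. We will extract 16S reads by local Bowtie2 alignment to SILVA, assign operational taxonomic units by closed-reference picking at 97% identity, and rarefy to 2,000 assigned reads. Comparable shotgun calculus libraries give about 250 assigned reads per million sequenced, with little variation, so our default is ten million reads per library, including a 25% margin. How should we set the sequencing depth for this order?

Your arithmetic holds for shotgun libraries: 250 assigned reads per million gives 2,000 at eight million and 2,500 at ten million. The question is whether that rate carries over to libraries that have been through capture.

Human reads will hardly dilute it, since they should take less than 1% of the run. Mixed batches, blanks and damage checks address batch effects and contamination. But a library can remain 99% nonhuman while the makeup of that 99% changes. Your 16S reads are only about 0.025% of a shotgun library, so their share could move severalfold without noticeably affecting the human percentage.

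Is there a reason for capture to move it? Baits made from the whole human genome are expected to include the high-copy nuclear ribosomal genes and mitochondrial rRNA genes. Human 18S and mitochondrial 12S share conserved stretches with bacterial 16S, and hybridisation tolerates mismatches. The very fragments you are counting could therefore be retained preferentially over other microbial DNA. But you rarefy on assigned reads, so what you need to know is whether the fragments emerging from capture still find a 97% match as often as shotgun fragments do. Selection by human baits gives you no assurance of that.

You couldn't work out the answer at your desk, and it took experimental measurement to show which way it goes. Captured calculus tends to show no great change in reads flagged as 16S, yet loses around half its usual yield at OTU picking, even with human content under 1%. The reason remains unknown, and the evidence is thin enough that your own factor may differ. Encouragingly, what remains usually gives much the same phylum picture.

For your order, that means allowing for about 125 assigned reads per million. Your default would leave a typical individual with some 1,250 reads, and rarefying to 2,000 would remove that person from the comparison. You would need sixteen million to reach the cutoff and twenty million to keep your margin.

So propose twenty million per library at group meeting. Check it with a two-million-read run of about six captured libraries, where roughly 250 assignments each instead of 500 would confirm the loss, and scale the final depth to the deduplicated yield you find.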